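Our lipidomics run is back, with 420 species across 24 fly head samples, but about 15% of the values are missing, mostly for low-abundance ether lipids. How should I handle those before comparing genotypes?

Treat them as probably below detection, and avoid filling them with zeros or means. First check that the gaps track low intensity rather than batch, and reintegrate any peaks the software missed.

Keep species detected in at least 70% of samples in any one genotype, so real losses aren't filtered out. Normalise to internal standards and head number or protein, log-transform, and impute with a left-censored method such as QRILC. Compare genotypes using limma with false discovery correction, then repeat with half each species' minimum and flag hits that change.

Where a species is mostly absent from one genotype, report detection counts with Fisher's exact test, since an imputed fold change would be arbitrary. Ether lipids disappearing together in one genotype could be your main finding.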